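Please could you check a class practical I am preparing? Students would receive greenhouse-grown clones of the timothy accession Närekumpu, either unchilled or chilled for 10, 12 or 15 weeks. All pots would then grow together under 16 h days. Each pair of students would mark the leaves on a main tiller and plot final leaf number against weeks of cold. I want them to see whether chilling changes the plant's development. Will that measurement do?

Leaf counts show a vernalization response only in plants whose final leaf number falls with chilling. Most timothy accessions grown as greenhouse clones fail that condition. Their counts stay nearly level even when cold greatly speeds heading or is required for it, so a screen of mixed accessions has to compare heading in chilled and unchilled plants.

Your class, however, will use only Närekumpu. It is one of the occasional timothy accessions in which chilling does reduce leaf number, and the count is a valid measure for it. The practical can stay as you designed it.

Stagger the cold treatments so that all pots reach the 16 h bench on the same day as the controls. Have students tag the main tiller at the outset and mark its leaves as they appear, so that withered ones are still included. Ask them to put the accession name and day length on the graph. They should then plot the mean final count for each treatment and read the decline after chilling as the vernalization response.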